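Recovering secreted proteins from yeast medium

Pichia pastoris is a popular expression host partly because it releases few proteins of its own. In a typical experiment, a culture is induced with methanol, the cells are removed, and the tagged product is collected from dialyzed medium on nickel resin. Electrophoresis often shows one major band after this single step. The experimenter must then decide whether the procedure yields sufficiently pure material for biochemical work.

Electrophoresis alone cannot settle the matter, because the product may carry a yellow pigment that protein gels do not reveal. The association probably combines hydrophobic, electrostatic and hydrogen-bonding interactions, and it withstands imidazole washes and molar salt. A broad absorbance band near 400 nm reveals the pigment, provided the protein has no chromophore of its own.

When it is present, remove it while the protein is immobilized. In 20 mM Tris, 150 mM NaCl, pH 8.0, apply 20 column volumes of 20 mM imidazole, 20 of 1% lauryldimethylamine N-oxide (LDAO), and 30 of buffer alone. Then elute with 300 mM imidazole. LDAO dislodges the pigment, and the long rinse clears the detergent. The identity of the detergent is decisive, as Triton X-100 leaves the color behind. A successful eluate is colorless, with no measurable absorbance between 350 and 500 nm.

Little loss is expected with nanobodies, but other protein families remain untested, and fragile complexes may be damaged. Compare yield and activity with and without LDAO before scaling up.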